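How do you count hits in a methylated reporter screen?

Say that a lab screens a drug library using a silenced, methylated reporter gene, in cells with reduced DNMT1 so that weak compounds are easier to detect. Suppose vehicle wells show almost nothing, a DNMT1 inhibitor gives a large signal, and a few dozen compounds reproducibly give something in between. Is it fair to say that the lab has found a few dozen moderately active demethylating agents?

So far it would have a few dozen reporter activators. An intermediate signal can come from modest demethylation, but it can also come from changed histone marks. In HCT116 cells with low levels of truncated DNMT1, an EZH2, EED or class I HDAC inhibitor can by itself raise a methylated SFRP1 reporter about tenfold or more with no loss of methylation. Vehicle wells stay quiet all the same, and methylated genes in the parental cells respond only slightly to moderately.

For other backgrounds or other ways of reducing DNMT1, the question is open, and the lab can settle it for its own line. Expose that line and its parent to vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine, and measure expression at 72 hours. A rise with tazemetostat or mocetinostat predicts hits that do not demethylate, while a rise with decitabine only makes them less likely at that locus.

Then, however that turns out, bisulfite-sequence the promoter for each lead alongside vehicle. The number to announce is the number that lower methylation.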